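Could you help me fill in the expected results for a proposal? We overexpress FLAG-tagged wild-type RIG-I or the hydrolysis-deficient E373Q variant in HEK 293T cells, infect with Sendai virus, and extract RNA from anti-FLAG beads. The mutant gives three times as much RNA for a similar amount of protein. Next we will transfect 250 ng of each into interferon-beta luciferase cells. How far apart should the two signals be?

RIG-I needs ATP hydrolysis to let go of host duplexes. Without it, abundant host RNA, especially 28S rRNA, apparently occupies the protein in place of viral RNA. Predict clear stimulation from the wild-type sample and a signal near background from E373Q. A mere threefold gap would require unchanged viral capture, which you cannot assume. Describe the difference as large without promising an exact ratio.

Define background with pulldowns of an irrelevant protein and an RNA-binding mutant from infected cells. Alongside your 250 ng wells, run a wild-type dilution series, and use it to convert background-subtracted signals into relative activity per mass, A. Multiply by Y, the mutant-to-wild-type RNA yield per recovered protein, here three. Simple dilution gives a product near one, whereas lost ligand gives much less. Report an upper bound if the mutant sits at background.

Because competition is an inferred explanation, also propose measuring viral RNA and 28S:18S ratios in inputs and pulldowns, and mixing the preparations to test for reporter inhibition.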